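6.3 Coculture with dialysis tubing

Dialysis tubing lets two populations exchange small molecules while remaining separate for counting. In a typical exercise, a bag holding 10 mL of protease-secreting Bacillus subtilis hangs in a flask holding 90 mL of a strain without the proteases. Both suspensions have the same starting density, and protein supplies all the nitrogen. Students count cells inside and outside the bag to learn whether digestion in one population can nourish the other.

Treat the bag and flask as one culture. The tubing may retain the enzyme, but amino acids and small peptides escape to cells that contribute nothing to digestion. If those cells are numerous, the producers may recover too little food to multiply. A clear flask, which seems to show that nothing was shared, can then be a consequence of sharing.

Begin by growing each strain alone to verify that nitrogen is available only through the enzyme.

Next, find the starting fraction of non-producers:

f = DnVn / (DnVn + DpVp).

Here D is cell density and V is volume, with n marking non-producers and p producers. The exercise gives 90/100 = 0.9, while reversing the strains gives 0.1. As a rough guide for Bacillus, expect to lose about a third of the yield at 0.1, most at 0.5, and nearly all above three quarters. To demonstrate feeding, therefore, put the producers in the flask.

These figures rest on an unfitted model and limited evidence, and slow exchange through tubing may shift them. Laboratories working with other organisms also get differing outcomes, including mixtures that finish late at full yield or exceed pure producers. Check your own system by holding the arrangement constant and varying both inoculum ratio and protein concentration. Reversal alone confounds ratio with position.

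Add two controls. Producers facing uninoculated medium show how much growth is lost through dilution alone. The same pairings on glutamate show whether both strains grow when digestion is unnecessary.

For static cultures at 30°C, budget nine days on protein and three on glutamate at first, but sample each mixture until its own curve flattens. An unchanging count need not mean death, because starving Bacillus forms spores.

Finally, add the cells in bag and flask to obtain total yield, and divide final f by initial f to obtain non-producer relative fitness. Report both, since fitness above one can accompany a very small crop.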